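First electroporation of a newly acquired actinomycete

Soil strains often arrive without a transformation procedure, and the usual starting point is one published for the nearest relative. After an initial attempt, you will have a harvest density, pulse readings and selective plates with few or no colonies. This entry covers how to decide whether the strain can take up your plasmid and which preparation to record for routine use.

Recording the strain as poorly transformable now could blame it for a handling problem. Borrowed protocols usually specify ice-cold washes, which can make some strains clump even when close relatives remain dispersed.

1. Examine the washed cells microscopically, because pulse readings will not reveal clumps. Aggregation probably limits contact with DNA and makes electrical exposure uneven.
2. If clumps persist, test temperature before electrical settings. Split one unchilled culture so that both portions share a growth history.
3. Wash one portion cold and one at room temperature, using water three times and 10% glycerol once, so that only temperature differs.
4. Match final densities and time on ice, so that both enter the cuvette alike. Include a no-DNA sample to reveal background resistance.
5. Score dispersion and compute colonies / (micrograms of DNA × fraction plated), which corrects for unequal plating.
6. Replicate with new cultures, since the supporting evidence is from a single *Nocardia cholesterolicum* strain and does not prove causation.
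7. Record room-temperature washing if it improves dispersion and yield. Retain cold washing wherever cells stay separate and already transform well.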